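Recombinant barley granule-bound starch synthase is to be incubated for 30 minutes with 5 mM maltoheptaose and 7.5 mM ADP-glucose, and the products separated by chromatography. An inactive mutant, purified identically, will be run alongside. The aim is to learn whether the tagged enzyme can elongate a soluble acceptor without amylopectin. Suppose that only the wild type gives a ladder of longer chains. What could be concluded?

A contaminating host synthase is the obvious worry, but it would give a ladder with the mutant too.

More subtly, each product is the next substrate, so a ladder reflects the enzyme's behavior at many lengths. If that behavior changes along the series, the pattern misrepresents what happens to the starting chain. Maltoheptaose lies at just such a boundary. At eight glucose units, the barley enzyme becomes about three times as active and appears to turn processive, making several additions per encounter. Any claim about mechanism would need longer and shorter acceptors, and a model built from measured rates.

The question here, however, is only whether elongation occurs. Rapid rebinding and processivity may both shape the ladder, but either requires that glucose was transferred to the acceptor. Run the experiment with maltoheptaose alone, and if the ladder appears as supposed, conclude that the tagged enzyme elongates it without amylopectin.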